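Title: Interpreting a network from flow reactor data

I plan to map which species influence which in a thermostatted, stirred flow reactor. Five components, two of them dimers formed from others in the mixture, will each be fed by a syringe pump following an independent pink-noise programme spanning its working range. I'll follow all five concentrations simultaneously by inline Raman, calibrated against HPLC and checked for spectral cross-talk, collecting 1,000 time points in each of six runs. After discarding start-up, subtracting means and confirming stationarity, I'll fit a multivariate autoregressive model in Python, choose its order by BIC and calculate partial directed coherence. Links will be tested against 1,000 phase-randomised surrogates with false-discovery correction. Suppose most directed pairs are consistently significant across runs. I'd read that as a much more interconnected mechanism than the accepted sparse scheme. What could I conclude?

Between one Raman spectrum and the next, a molecule entering the reactor may dimerize, dissociate, react again or wash out. If several steps occur within that interval, influence passed through an intermediate can appear as a direct link, even though every species is measured. The sampling interval and reaction times are not given, so this risk remains open.

Several other explanations are less persuasive. Thermostatting limits coupling through reaction heat, inline measurement avoids continued reaction in a sampling vial, and the calibration makes spectral cross-talk unlikely. Independent pump programmes remove an obvious common driver. Pink noise adds memory, but independent memory in each feed need not create cross-links in an adequate model.

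The dimers present a more basic problem. A monomer's chance of finding a partner rises and falls as the pumps sweep their working ranges, so dimer formation depends on a square or product of concentrations. The autoregressive model assigns fixed linear coefficients throughout. Other species and earlier time points carry information about the omitted nonlinear terms, and can improve prediction without participating directly in the reaction concerned. Partial directed coherence then reports them as links, although some groups find widespread false links from nonlinear coupling and others do not. Neither stationarity nor choosing the order by BIC establishes that a linear description is adequate.

The surrogates do not resolve this. Randomizing each channel's phases independently destroys all coupling, including that expected from the sparse scheme, so beating them does not reject that scheme. Errors caused by the model's form would also recur across runs and survive false-discovery correction.

The defensible conclusion is that the concentrations predict one another under this forcing. Reading that as a dense mechanism carries a high risk of error, although the size of the artefact is uncertain. One check should come first: simulate the accepted scheme with its nonlinear rate laws, actual feeds, washout, sampling and measurement noise, then apply the identical analysis. Only links exceeding those produced across plausible rate constants would be candidates for new chemistry.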